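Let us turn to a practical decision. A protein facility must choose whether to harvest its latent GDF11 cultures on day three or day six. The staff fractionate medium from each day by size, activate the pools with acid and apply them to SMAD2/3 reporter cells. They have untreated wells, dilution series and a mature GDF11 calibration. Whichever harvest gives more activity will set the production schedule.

A quick interpolation could reward the day that accumulated more host protein. Latent contaminants can also wake in acid and dilute smoothly, passing all those controls.

So split each non-saturating dilution and give half 100 nM GASP1, which selectively blocks GDF11 and GDF8. Verify blockade using mature standard. Turn both responses into concentrations, subtract blocked from unblocked, and multiply by the dilution. Compare harvests on that number.

What survives GASP1 should match acidified, identically fractionated empty-vector medium from that day. Finally, confirm without acid, using reporters expressing the ligand's activating protease, TLL2.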